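Gray matter can apparently end up labelled white when the MRI program FAST starts from standard tissue maps. The maps are supplied only as an opening guess, yet their bias persists in the finished classification.

In electron resonance, chemists may fix a two-site molecule's line width at its one-site relative's value. Hopping between sites narrows that width, so the fitted hopping rate may rise to compensate. Both results risk inheriting the error of something supplied in advance.

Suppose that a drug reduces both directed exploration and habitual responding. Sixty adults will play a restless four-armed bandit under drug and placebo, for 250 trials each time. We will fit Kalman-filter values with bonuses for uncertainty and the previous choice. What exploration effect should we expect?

The advance assumption here, like the maps or width, is that habits last one trial. They last longer, and because recently chosen arms are the least uncertain, the excess drags down fitted exploration. It drags harder under placebo, where habit is stronger. Expect an understated decline, possibly none, although the size cannot be predicted.

The maps can be omitted, but habit needs fuller modelling. Give each arm a trace that starts at zero and moves a fraction α toward 1 when chosen and toward 0 otherwise. Fit drug shifts on both α and the trace's weight, alongside exploration and inverse temperature. Also cross-validate Kalman uncertainty against the number of distinct alternatives tried since an arm's last use, which can fit equally well or better.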